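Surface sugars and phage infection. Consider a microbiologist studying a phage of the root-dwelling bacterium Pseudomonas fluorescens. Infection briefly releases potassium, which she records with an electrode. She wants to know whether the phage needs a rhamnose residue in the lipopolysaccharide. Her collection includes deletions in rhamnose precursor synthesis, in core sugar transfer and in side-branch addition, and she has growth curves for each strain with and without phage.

She should begin by sorting the genes by function. Deleting a transferase prevents attachment of its sugar, whereas deleting a precursor supplier may only reduce the amount attached. Because lipopolysaccharide is so abundant, a small remainder can support an almost normal response.

Negative controls should therefore come from transferases acting at or before the rhamnose, preferably those whose loss also protects growth. Supply and branch mutants count as possible responders. Every strain then needs an electrode pilot at the intended dose and duration, since a mutant that grows fairly well can leak rapidly, while one with impaired growth can give a flat trace.

She should zero each trace at addition, subtract untreated drift, and divide the mutant's initial slope by the parent's, using at least three independent runs. Only strains matching their untreated controls are non-responders. A responding supply mutant calls for comparison with the matching transferase deletion and analysis of its lipopolysaccharide.

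This reasoning rests on colicin N in E. coli, and not every supply mutant need be leaky.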